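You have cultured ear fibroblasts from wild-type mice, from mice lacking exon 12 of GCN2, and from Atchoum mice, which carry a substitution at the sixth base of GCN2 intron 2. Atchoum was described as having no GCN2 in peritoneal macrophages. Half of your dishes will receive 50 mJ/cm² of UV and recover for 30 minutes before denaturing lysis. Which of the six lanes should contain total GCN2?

Begin with what makes a band. Its intensity reflects protein from correctly spliced message plus any similarly sized product that retains the epitope.

Copying the macrophage result sets both contributions to zero, yet the mutation forces neither to vanish. Position six helps donor recognition without being essential, so normal splicing may continue to a degree that depends on the cell. An in-frame skip costs only about 0.11 kDa per codon, so a shortened product could also run near 190 kDa. UV activates protein that is already there, so the band should not depend on treatment.

It follows that you should predict bands in both wild-type lanes, possibly fainter bands in both Atchoum lanes, and blanks in both deletion lanes. Atchoum embryonic fibroblasts do make GCN2 with or without UV, although the evidence is unquantified and does not establish function.

Check your own cells by running all six samples on one membrane, with a duplicate for phosphorylated GCN2. Provided the deletion is blank, the residual fraction is the loading-normalized Atchoum signal divided by the loading-normalized wild-type signal.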